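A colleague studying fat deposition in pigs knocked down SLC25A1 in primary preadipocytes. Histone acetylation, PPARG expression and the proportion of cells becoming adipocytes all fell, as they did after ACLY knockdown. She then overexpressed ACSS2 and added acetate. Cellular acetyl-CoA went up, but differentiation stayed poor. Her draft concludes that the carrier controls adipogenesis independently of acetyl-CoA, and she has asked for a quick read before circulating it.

Acetate with ACSS2 is the rescue nearly everyone would reach for, but its failure cannot support her conclusion. She has assumed that acetyl-CoA works equally well whatever its origin, which a bulk assay cannot establish. In airway progenitors with impaired citrate export, this treatment sets differentiation back further, whereas imported citrate partly restores it. Whether pig preadipocytes behave similarly needs testing.

She should check for SLC13A5, express it if it is lacking, and differentiate the knockdown cells with and without citrate, confirming that it accumulates inside them. Alongside this, she should compare functional and transport-dead SLC25A1 at similar abundance. The deciding measurements are early accessibility and H3K27 acetylation at PPARG, followed by adipocyte counts.

Her existing experiment also needs enzyme-only and acetate-only groups, with the full set repeated in control cells, because ACSS2 excess might itself hinder differentiation. She should record the medium's starting acetate as well.

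If citrate helps, her ACLY result and failed bypass would point toward dependence on citrate-derived acetyl-CoA. For now, the claim of independence should come out.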